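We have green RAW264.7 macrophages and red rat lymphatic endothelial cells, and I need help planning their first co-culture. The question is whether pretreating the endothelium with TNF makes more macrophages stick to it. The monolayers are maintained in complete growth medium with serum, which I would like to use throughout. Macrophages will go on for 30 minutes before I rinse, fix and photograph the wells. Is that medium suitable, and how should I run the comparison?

Keep your complete growth medium and run a standard adhesion assay. Serum becomes an obstacle with this cell pair when the goal is to measure hybrids accumulating over several days. It can nearly abolish that fusion, so such cultures are moved to serum-free DMEM with 1% albumin after overnight attachment. Your cells meet for 30 minutes, and you are counting how many stick. You have no fusion signal to protect, and days of starvation could kill endothelial cells and expose plastic that macrophages readily bind.

1. Grow the endothelial cells to confluence in gelatin-coated wells, feeding as usual. Prepare at least three wells per condition.
2. Add TNF or vehicle in growth medium. A common starting point is 10 ng/mL for four to six hours, but check that your line tolerates it.
3. Rinse away the TNF so that it does not stimulate the macrophages directly. Confirm that the monolayers are still intact.
4. Harvest the macrophages gently, disperse any clumps, and count viable cells. Add the same number to each well in warm growth medium, starting with about 50,000 per well of a 24-well plate.
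5. Incubate for 30 minutes at 37 °C, staggering additions so that every well gets the same contact time.
6. Wash gently three times with warm buffer containing calcium and magnesium, which support adhesion and cell junctions.
7. Fix in 4% paraformaldehyde for ten minutes, rinse, and photograph preselected positions with identical settings.
8. With the treatment labels hidden, count green cells lying on red monolayer and divide by the monolayer area. Exclude cells on bare patches.

Average the fields within each well, then divide the TNF mean by the vehicle mean. Repeat on separate days with fresh cultures, and treat those independent runs as your replicates.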